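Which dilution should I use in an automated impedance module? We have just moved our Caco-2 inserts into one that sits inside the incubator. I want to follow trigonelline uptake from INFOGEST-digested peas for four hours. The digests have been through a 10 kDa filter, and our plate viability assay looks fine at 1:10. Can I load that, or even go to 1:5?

Best answer: Viable cells can form a leaky barrier, whichever instrument holds them. Enzyme removal at 10 kDa still leaves a filtrate that can sharply cut resistance at 1:10 and exaggerate uptake. Refilter at 3 kDa, check trigonelline recovery, and start at 1:10, which usually works. Whether 1:5 is tolerated varies by food.

Findings differ among labs, so use your module to check. Express each insert's final resistance as a fraction of its starting value. That fraction and viability should both reach 80% of the medium-only values. If they don't, dilute more.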